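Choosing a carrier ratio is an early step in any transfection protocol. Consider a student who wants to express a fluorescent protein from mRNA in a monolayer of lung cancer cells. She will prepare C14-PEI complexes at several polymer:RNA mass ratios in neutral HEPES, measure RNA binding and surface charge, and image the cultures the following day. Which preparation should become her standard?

Binding and charge cannot settle the choice. At ratio 4 and pH 7.4, C14-PEI captures nearly all the RNA and reaches about +40 mV, yet forms micron-sized aggregates. These are more toxic, and give far brighter expression, than complexes containing twice the polymer. Particle diameter and cell viability must therefore be measured at low ratios. Where aggregates appear, the first remedy is more polymer, because acidic mixing, although it also restores small size and viability, sacrifices more expression. The student should standardise on ratio 8, which gives roughly 300 nm particles and expression in nearly all cells.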